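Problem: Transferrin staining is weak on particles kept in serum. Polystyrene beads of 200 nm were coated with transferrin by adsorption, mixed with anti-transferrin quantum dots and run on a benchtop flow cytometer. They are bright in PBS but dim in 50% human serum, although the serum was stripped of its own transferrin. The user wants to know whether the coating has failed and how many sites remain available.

Dim staining is expected even with an intact coating. Half-strength serum typically leaves 5–20% of the buffer fluorescence and 5–10% of the calibrated site count, with or without depletion. Loosely associated proteins probably screen the epitopes, so the PBS count can overstate access ten- to twentyfold. Before recoating, work through these steps.

1. Start near 10¹¹ beads/mL and concentrate until side scatter clears the blank. Single beads are lost in noise, so you need many per event. This concentration puts 200 in an illuminated volume of 2 pL.
2. Set scatter thresholds on medium containing only probe, then fix bead concentration, flow and detector settings. Confirm that one twentieth of the PBS signal would be detectable.
3. Titrate the probe separately in PBS and depleted serum. Agitate for an hour at 37 °C and read unwashed.
4. Fit background-subtracted mean fluorescence to F = Fmax·cʰ/(Kʰ + cʰ), where c is probe concentration, K is its half-saturating value and h is the Hill slope. Compare the plateaus, Fmax.
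5. Calibrate by reading washed, labelled beads on both the cytometer and a fluorimeter, with standards from the same dot batch. At about one antibody per dot, dots per bead at saturation approximate available sites.
6. Expose beads to serum, wash, and stain in PBS. Restored brightness shows that the epitopes stayed. Otherwise, look for protein exchange or extra adsorption on a gel.
7. Stain in PBS, wash, and read in serum. Undiminished brightness excludes optical interference.
8. Assay residual free transferrin, since competition can mimic screening.

If both controls match PBS, the medium is hindering binding, and recoating is unlikely to help. Report both counts as semi-quantitative averages. The expected range rests on few targets and replicates, so rely on your own plateau ratio.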